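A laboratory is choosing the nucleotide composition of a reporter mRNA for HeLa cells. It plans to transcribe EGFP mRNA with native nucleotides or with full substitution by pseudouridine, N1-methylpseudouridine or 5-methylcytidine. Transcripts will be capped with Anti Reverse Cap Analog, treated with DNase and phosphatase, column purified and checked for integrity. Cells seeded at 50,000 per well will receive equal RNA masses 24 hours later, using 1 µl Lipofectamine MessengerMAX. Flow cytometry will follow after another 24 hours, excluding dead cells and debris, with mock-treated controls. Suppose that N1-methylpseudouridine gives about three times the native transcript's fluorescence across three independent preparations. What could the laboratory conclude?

Fluorescence at 24 hours reflects delivery, RNA survival and translation together, so the question is what differs between the arms besides the nucleotide. The encoded protein is identical, and the modifications alter molecular mass by only a few percent at most, so equal masses give nearly equal copy numbers.

Delivery might fail to cancel if modified RNA were packaged differently by the lipid. However, complex formation depends mainly on the phosphate backbone, and the transcripts have the same length and charge. Altered folding could have a modest effect, but explaining the result would require roughly threefold better delivery with the same reagent and cells. That is unlikely, and it would still be a practical advantage under these conditions.

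Double-stranded RNA by-products could also differ, since ordinary columns do not remove them. Along with sensing of unmodified RNA itself, they can activate PKR and suppress translation. This could contribute appreciably, so the margin might narrow after more stringent purification. It is nevertheless part of how these transcripts perform when made by the laboratory's own method, and does not undermine the choice between them.

The laboratory could therefore conclude that N1-methylpseudouridine reproducibly gives about three times as much EGFP as native mRNA in HeLa cells at this dose and time, and is the better choice of the two. Its ranking against pseudouridine and 5-methylcytidine depends on those arms' results. Improved translation and reduced innate sensing are plausible explanations, although this measurement does not separate them from RNA stability.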